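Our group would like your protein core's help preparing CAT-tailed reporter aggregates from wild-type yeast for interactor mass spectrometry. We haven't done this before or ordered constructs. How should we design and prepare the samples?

Wild-type cells destroy ordinary stalled chains, so use a lysine-free Protein A ZZ reporter to evade Ltn1. Lysine-free GFP accumulates poorly and yields little aggregate.

1. Order HA-tagged ZZ with every lysine replaced by arginine, followed by a hammerhead ribozyme and in-frame GFP without an intervening stop. Add stop-codon controls with and without lysines, which should accumulate similarly.
2. Confirm by immunoblot that aggregates, not just tails, appear in wild type and disappear in rqc2Δ.
3. Grow four replicates of about 500 ml to mid-log phase, including the lysine-free stop control, rqc2Δ and an untagged strain.
4. Cryogrind, extract with 0.5% NP-40, protease inhibitors and nuclease, and clear gently (1,000 g, five minutes) to retain aggregates.
5. Capture on magnetic IgG or anti-HA beads for an hour, checking aggregate recovery in a pilot. Finish with detergent-free washes, and send us the frozen beads for digestion.

If ltn1Δ is acceptable, an ordinary FLAG-tagged GFP reporter with a polyarginine stall and anti-GFP beads will do.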